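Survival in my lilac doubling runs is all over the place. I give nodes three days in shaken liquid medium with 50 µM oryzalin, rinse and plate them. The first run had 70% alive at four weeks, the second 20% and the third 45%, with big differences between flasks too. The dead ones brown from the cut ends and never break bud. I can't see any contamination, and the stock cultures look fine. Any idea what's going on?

My best bet is stress from the soak itself, with wounded nodes short of oxygen and sitting in leaked phenolics. Differences in flask loading would explain the scatter. Standardise on about ten nodes in 25 mL per 125 mL flask at 100 rpm, leave long stubs, and trim them after rinsing.

Next is uneven dosing, since oryzalin can precipitate. Use fresh DMSO stock, mix one batch of medium and split it. Node softness also matters, so use shoots of one age, randomised across flasks.

To separate these, run three flasks each with and without oryzalin at matched solvent, plus directly plated nodes. Deaths without oryzalin implicate the soak, in which case try 24 hours or treat on agar. If only treated nodes die, drop to 20 to 25 µM.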